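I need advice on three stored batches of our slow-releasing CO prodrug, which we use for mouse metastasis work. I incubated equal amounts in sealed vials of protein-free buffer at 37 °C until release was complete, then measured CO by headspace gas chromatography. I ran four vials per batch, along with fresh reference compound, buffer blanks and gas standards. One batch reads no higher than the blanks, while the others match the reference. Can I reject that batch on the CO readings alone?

Yes, after routine checks. A flat CO reading can mislead when the sample is tissue, because organs hold a large and variable endogenous pool that can cover the contribution of an effective dose. Your vials contain protein-free buffer, so there is no such pool. They also retain the released gas, and your reference shows that the assay detects the expected amount. The reading answers your question directly.

Proceed as with any release assay. Convert peak areas to amounts of CO using the gas standards and headspace volume, and subtract the blank. Divide by the moles of prodrug added, then express each batch's yield as a percentage of the fresh reference. Compare those values with your usual acceptance limit.

Repeat the failing batch once with a new weighing and new septa to exclude a preparation error or leak. If it still matches the blanks, reject it. Keep the other two if they also meet your normal identity and purity specifications. No animal experiment is needed for this decision.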